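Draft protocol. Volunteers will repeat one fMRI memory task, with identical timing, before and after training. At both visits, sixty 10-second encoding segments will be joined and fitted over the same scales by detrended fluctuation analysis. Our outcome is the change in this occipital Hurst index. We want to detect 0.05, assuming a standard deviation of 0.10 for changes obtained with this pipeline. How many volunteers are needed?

Comments. An outcome built from fragments can carry a processing shift, which misleads when its comparator was prepared differently. Spliced task BOLD generally rises above the intact run towards segmented rest, possibly through altered trial rhythm.

That rise may well occur here. However, you compare one region with itself under identical processing, and both the target change and its spread refer to the spliced index. No whole-run value enters the calculation, so size the experiment normally.

1. Divide 0.05 by 0.10 to obtain a standardised effect of 0.5.
2. Plan a two-sided paired t-test at the 5% level, with 80% power.
3. Recruit enough people for 34 to complete both visits.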